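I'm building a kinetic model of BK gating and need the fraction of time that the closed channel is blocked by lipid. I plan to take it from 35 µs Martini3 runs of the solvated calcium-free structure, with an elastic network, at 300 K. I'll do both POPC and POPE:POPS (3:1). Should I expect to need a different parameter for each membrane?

Notice that you are assigning a number to a state on the strength of the structure you start from. If a simulation lacks the freedom to finish relaxing, its averages can be very steady and still belong to another box in your scheme.

Your closed box is probably best matched by the dry pore that atomistic BK usually reaches. The coarse-grained pore can remain hydrated, with the elastic network a possible reason. If it does, expect little lipid, chiefly headgroups, and more in POPC. You would make block too rare and might build in a membrane dependence that the fully closed channel lacks.

Whether you need one parameter or two can itself depend on pore water. On limited evidence, dry BK takes up far more lipid, and about equally from these membranes. Run each as planned and also with the cavity emptied and guarded by a water-repelling sphere, radius about 1.1 nm, that lipids don't feel. Keep everything else identical, including weak backbone restraints to maintain alignment. Define block by tails, at roughly five beads or more. Tentatively assign the wet values to an intermediate and the dry ones to the closed state, and get the rate between those states elsewhere, because imposed drying can't supply it.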